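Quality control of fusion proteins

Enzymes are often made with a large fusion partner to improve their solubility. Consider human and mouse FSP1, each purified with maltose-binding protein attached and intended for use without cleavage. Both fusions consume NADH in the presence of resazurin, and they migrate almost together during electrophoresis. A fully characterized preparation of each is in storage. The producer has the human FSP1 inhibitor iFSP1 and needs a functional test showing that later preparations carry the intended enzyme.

An inhibitor separates two enzymes best at a concentration between their IC50 values. That concentration must be found with the actual proteins, because a description such as "human-specific" often refers to cells. Rodent cells are insensitive to iFSP1, yet purified mouse FSP1 is half inhibited at around 13 μM in the NADH/resazurin reaction. The human enzyme needs around 0.33 μM. A rule requiring the mouse fusion to withstand a large excess is therefore likely to condemn sound material.

The test is built in five stages.

1. Choose the buffer and substrate concentrations for routine use and keep them unchanged, since IC50 can move with substrate concentration.
2. Expose each characterized fusion to a dilution series of about 0.01–100 μM iFSP1, omitting concentrations that do not dissolve. Include solvent controls and blanks without enzyme.
3. Subtract the blanks, divide each rate by the solvent rate, and fit y = 1/[1 + ([I]/IC50)^h]. Here y is the fraction remaining and h is the fitted Hill slope.
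4. Multiply the two IC50 values and take the square root. This is the working concentration, and it is the choice on which the test chiefly depends. The values above give about 2 μM, at which a slope of 1 predicts 14% activity for human and 86% for mouse.
5. Measure both reference fusions at that concentration in independent runs, and derive acceptance ranges that do not overlap. Any later preparation outside its range needs a complete curve or an intact mass measurement.

At 30 μM, by comparison, the predicted activities are about 1% and 30%. Both enzymes look inhibited, and the result says less about species.

The quoted potencies come from only one laboratory, and a different construct may shift them. They serve to plan the dilution series, while the curves obtained with the fusions determine the final specification.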